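A total named after one component overstates it when others feed the same measurement. Single cells weighed in liquid, for example, can gain mass faster as they begin dividing. This looks like extra biosynthesis, but the excess can come from swelling, possibly through ion uptake. The instrument registers whatever it responds to, regardless of our label.

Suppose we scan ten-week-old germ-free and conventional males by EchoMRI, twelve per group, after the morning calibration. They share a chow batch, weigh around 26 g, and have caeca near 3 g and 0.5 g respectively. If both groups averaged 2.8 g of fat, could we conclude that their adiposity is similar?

Scanned fat corresponds to the cell's mass gain, and caecal contents to the swelling. Because germ-free mice carry far more of those contents, a tie could conceal leaner germ-free animals. Similarity would not be established.

EchoMRI counts a variable share of the enlarged caecum as fat, and correcting body weight leaves that untouched. Cells can be remeasured with swelling blocked, but rescanning without the caecum creates its own error, raising conventional readings. Use depot weights as the primary measure:

1. One worker weighs the mouse, then removes and weighs the full caecum.
2. Another, blinded, dissects and weighs interscapular brown, inguinal and visceral fat using fixed landmarks.
3. Compare each depot, with caecum-free body mass as a covariate.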